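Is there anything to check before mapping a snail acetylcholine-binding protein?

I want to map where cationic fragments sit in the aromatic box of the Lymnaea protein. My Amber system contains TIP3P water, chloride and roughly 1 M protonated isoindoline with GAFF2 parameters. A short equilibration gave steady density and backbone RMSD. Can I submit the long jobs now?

First look at what the probes are doing to each other. Although they are all cations, they can π-stack in this force field, leaving much less free probe than you intended. Neither density nor backbone RMSD will warn you.

Plot the radial distribution function between aromatic ring centres and follow cluster sizes over time. If you see a tall peak around 3.5–6 Å and lasting stacks, attach a chargeless dummy atom at each ring centre. Give dummy pairs a 12-6 Lennard-Jones interaction with Rmin = 12 Å and ε = 0.0001 kcal/mol, remembering that Amber wants Rmin/2, so you enter 6 Å. This makes stacking prohibitively expensive with almost no effect farther out.

Use changeLJPair in ParmEd to zero the dummy's interactions with all other types, or the aromatic box will repel your probes too. Rerun, check that the peak is gone and the curve settles near one, and map only frames collected after mixing.

The evidence for this fix is narrow, so let your own pilot decide. It may also hide sites that hold two probes together.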